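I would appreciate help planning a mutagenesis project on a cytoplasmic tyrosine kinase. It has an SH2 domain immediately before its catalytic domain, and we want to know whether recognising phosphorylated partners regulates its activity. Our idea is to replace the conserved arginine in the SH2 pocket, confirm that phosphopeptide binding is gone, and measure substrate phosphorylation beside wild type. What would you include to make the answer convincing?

First find out whether your SH2 domain helps catalysis through direct contact, using an active-state structure and what is known about the isolated kinase domain. Src's phosphorylated kinase domain is fully active alone, and for an enzyme like that your design is reasonable. Fes and Abl both draw support from an SH2 surface, so a mutation in that domain has two possible routes to lower activity.

In human Fes, the pocket mutation R483M removes binding and impairs the kinase. It also moves NMR signals on the activating surface of the isolated SH2 domain when no ligand is present. Whether that change contributes to the impairment is unproven, and similar shifts aren't established for other SH2 domains. If your kinase has such a contact, or might have one, start here.

1. Prepare ¹⁵N-labelled wild-type and mutant SH2 domains, and collect ¹H-¹⁵N HSQC spectra without ligand, keeping buffer, pH, concentration and temperature the same.
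2. Compare the assigned peaks for each residue. Mark the changes on the active-state structure, and see whether they reach the face that meets the kinase.
3. Make an interface mutant, using a bulky substitution or charge reversal, and confirm that it still binds phosphopeptide.
4. Purify wild-type, pocket-mutant and interface-mutant kinase, and match their amounts and activation-loop phosphorylation.
5. Take initial rates on a short unprimed peptide, both alone and with a separate SH2-binding phosphopeptide that the enzyme cannot phosphorylate.

Give most weight to the rates without ligand, because spectra show where a mutation is felt but not what it costs in activity. A pocket mutant that lags in those reactions probably has a defect besides binding, and your first move should be a different pocket substitution. If it keeps pace with wild type while the interface mutant lags, use it as your binding mutant and proceed.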